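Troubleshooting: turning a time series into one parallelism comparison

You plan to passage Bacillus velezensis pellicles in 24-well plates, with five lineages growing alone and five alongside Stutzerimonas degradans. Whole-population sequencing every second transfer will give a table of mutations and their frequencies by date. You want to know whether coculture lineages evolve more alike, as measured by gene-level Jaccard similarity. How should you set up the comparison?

Repeated sequencing catches some mutations again and again, and others on only one date. Merging dates gives both kinds equal standing. Every one-off hit in an unshared gene then adds to the union but not the intersection, lowering similarity.

In this system, pooled monocultures look less parallel even after a 5% cumulative frequency cutoff. Dropping the one-off mutations raises both scores, and the difference is no longer significant. Monocultures probably carry a larger share of unshared one-offs, but check that under your own sampling schedule.

1. Discard ancestral and synonymous calls and those under 5% cumulative frequency.
2. List each lineage's genes twice, from all remaining mutations and from those seen on two or more dates.
3. Calculate both treatment gaps in mean Jaccard similarity, and shuffle whole lineages between treatments to test them.
4. Tabulate genes hit only transiently, and their recurrence, against treatment, depth and batch.
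5. Repeat with high-frequency final-sample newcomers restored.

Report both gaps. Shrinkage towards zero shows dependence on transients, whereas an unchanged gap with a larger p-value suggests lost precision. Claim greater lasting parallelism only if the second lists support it.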